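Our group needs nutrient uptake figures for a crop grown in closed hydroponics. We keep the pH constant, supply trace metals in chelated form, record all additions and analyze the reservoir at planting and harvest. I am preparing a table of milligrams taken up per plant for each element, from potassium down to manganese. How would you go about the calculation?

Base the manganese entry on the plants themselves. Divide them into roots, young leaves, mature leaves and any other organs. Dry, weigh and assay each part, then add up mass times concentration.

Reservoir losses approximate uptake for most nutrients. For Mn, the portion never found in the crop runs from nothing to over half, and it can be large despite chelation, pH 5.8 and good recovery of everything else. Never assign it to unmeasured roots. If you have only water data, label Mn uptake "at most" the amount depleted and leave that number undiscounted.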